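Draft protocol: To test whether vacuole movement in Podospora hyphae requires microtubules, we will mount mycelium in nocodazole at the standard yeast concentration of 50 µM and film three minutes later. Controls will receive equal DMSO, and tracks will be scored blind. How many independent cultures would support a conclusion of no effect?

Comments: Solvent effects are the obvious worry, but your controls cover them. What matters more is that a treatment strength is being carried between targets, since one that falls short of threshold gives nothing however often it is repeated. Pressure gradients that quiet short lymph vessels rarely affect long ones, probably because too little shear develops.

Here, replicates could lend precision to a false claim of microtubule independence. For unknown reasons, Podospora bundles can outlast 175 µM and need about 350 µM to vanish promptly. Findings vary between labs, so verify the dose in your hyphae before counting cultures.

1. Make a 33 mM stock, keeping DMSO near 1.1% at the highest dose.
2. Mount tubulin-GFP hyphae in roughly twofold steps from 30 to 350 µM.
3. Select the lowest dose that clears bundles by three minutes.
4. Estimate replicate numbers from variation between cultures at that dose.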